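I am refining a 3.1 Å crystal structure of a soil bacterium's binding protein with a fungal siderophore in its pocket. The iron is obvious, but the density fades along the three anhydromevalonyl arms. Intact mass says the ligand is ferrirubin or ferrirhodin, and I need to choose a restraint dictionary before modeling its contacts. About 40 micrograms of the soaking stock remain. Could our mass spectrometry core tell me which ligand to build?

A core would normally fragment your stock as supplied, but with iron bound the two isomers give such similar spectra that you could end up building the wrong one. The decisive step is to give them the metal-free ligand. Here is the plan.

1. Use only part of the stock, since this recipe comes from milligram quantities. Incubate it in water with excess 8-hydroxyquinoline for 30 minutes at 60 °C. Extract with chloroform five times, save the aqueous phase, and pass it through a C18 desalting step.

2. Have the core infuse it by positive electrospray. Successful iron removal lowers the mass by 52.91 Da and puts [M+H]⁺ at m/z 958.47. They should choose that ion rather than any metal adduct.

3. Request ion trap fragmentation at roughly 35% normalized collision energy, bracketed by other energies to make sure the pattern persists.

4. Build ferrirubin, the trans isomer, if m/z 828.399 is among the major peaks of a crowded spectrum. It arises when hydroxyornithine (130.074 Da) is cut from within the molecule while the three acyl groups remain. Look also for 716.35, from acylhydroxyornithine loss, and smaller signals at 759.39 and 629.31, which involve losing the neighboring serine.

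5. Build ferrirhodin, the cis isomer, if the spectrum consists mainly of 846.42, 734.37 and 622.32. These mark consecutive departures of 112.052 Da acyl units, and there should be little loss of hydroxyornithine or serine.

6. Before committing, verify any signal at 828. Ferrirhodin's free ligand gives a minor one at 828.410 through loss of acyl and water, just 0.011 Da away. Ask for resolving power around 100,000 and use the difference from the precursor. At unit resolution, its mere presence proves nothing, so consider its height and the other fragments.

State in your deposition that the geometry came from MS/MS. This is an empirical rule based on very few compounds, and molecules with both kinds of arm are untested. Run authentic standards if neither description fits cleanly.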